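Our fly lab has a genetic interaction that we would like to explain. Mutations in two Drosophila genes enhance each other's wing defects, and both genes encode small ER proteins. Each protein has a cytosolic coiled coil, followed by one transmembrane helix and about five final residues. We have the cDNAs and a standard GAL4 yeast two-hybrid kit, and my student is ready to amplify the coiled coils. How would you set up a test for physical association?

Make the whole proteins your first choice, with GAL4 fused at the N-terminus and the helix, tail and native stop retained. Coiled coils alone could mislead you, because tail-anchored partners may bind through the anchor region or rely on it for alignment. A membrane anchor need not prevent selective activation of the nuclear reporters.

Have your student prepare each gene as bait and as prey, both whole and cut off immediately before the helix. Cross all versions of one with all versions of the other, then assess histidine and adenine selection. For negatives, use empty plasmids and an unrelated ER protein with the same kind of anchor. If that protein scores too, suspect nonspecific helix association.

If the cut pair works, the cytosolic regions suffice. If only the whole pair works, and the cut proteins accumulate, the signal is anchor-dependent. If neither works, turn to split-ubiquitin before giving up.

This advice rests on limited work with plant proteins, so verify a hit in fly cells by co-localization and reciprocal co-immunoprecipitation.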